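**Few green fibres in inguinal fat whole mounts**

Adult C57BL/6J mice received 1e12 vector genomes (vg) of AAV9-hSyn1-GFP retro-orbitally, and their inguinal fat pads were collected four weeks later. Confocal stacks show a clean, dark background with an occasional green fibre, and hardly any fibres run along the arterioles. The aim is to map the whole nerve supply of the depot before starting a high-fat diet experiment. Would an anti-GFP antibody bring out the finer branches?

**Likely cause.** Suspect the promoter. Although hSyn1 is considered pan-neuronal, with systemic AAV9 it can miss both the tyrosine hydroxylase (TH)-positive and the CGRP-positive axons in this depot. The visible fibres are then a biased sample, and anti-GFP staining does not recover the rest. Most local nerves contain synapsin 1, but that does not predict the activity of the promoter fragment. The reason is unknown.

**Remedy**

1. Change to AAV9-EF1α-GFP, which is the correction that matters most. EF1α labels both classes with less non-neuronal expression than CAG, whose signal comes mostly from adipocytes.
2. Inject 1e12 vg retro-orbitally and wait four weeks. Include saline-injected mice to judge autofluorescence.
3. Co-stain whole mounts for GFP, TH and CGRP, and measure axon segments clear of labelled cells. Do not read TH as proof of sympathetic origin, because some sensory neurons express it.
4. In a pilot, divide the GFP-positive length of each class by its total immunostained length. Do this separately for bundles, vessels and parenchyma. Choose the vector by coverage first and background second.
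5. If a class is still missing, reconsider the capsid as well. PHP.S and AAVrg reach both classes. Systemic AAV1 and AAV5 barely label these nerves, MaCPNS1 labels only large bundles, and MaCPNS2 misses TH-positive axons.
6. To restrict expression, keep EF1α and use a Cre-dependent construct in a driver line, such as Nav1.8-Cre for sensory fibres. About 3e11 vg of PHP.S injected into the depot limits spread, but plan on covering only around 30% of the targeted axonal area. Include Cre-negative controls and inspect adipocytes for leak.

**Caution.** This advice rests on limited qualitative evidence, and results differ between laboratories. Check it by staining your remaining hSyn1 tissue for TH and CGRP alongside the pilot. Equal labelling between sexes and the accuracy of fine morphological measurements are not established.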